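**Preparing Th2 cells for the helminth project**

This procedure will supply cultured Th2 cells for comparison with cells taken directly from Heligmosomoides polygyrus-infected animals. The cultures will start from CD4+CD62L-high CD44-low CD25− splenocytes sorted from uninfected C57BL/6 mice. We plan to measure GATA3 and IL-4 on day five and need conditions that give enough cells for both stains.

The choice of culture depends on the cells' history. When CD4+ cells have been primed by H. polygyrus infection, polarization with anti-CD3/CD28 reduces the frequency and number of ST2+ tissue-resident-like Th2 cells, so those are grown in IL-2 plus IL-33. Here the starting cells are naive and come from uninfected donors. There is no infection-primed population to lose, and standard polarization is correct.

1. Coat the wells with 5 µg/mL anti-CD3 in PBS overnight at 4°C, then wash them. Naive cells need a T cell receptor signal to differentiate, and immobilized antibody provides it.

2. Sort the cells and check their purity. Excluding memory and regulatory cells gives a uniform starting population.

3. Seed at 0.5 million cells/mL in complete RPMI 1640 with 10% FBS, and add 2 µg/mL soluble anti-CD28. Costimulation supports survival and division.

4. Add 10 ng/mL mouse IL-4, 10 µg/mL anti-IFN-γ and 100 U/mL human IL-2. IL-4 induces GATA3, the antibody blocks a competing Th1 signal, and IL-2 supports growth. IL-33 cannot replace this treatment, because naive cells barely respond to it.

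5. Set up an activated control well without IL-4 or anti-IFN-γ. It provides a baseline for judging polarization.

6. On day three, move the cells to uncoated wells with fresh medium and their respective cytokines. Split crowded wells so that the expanding cells do not exhaust their nutrients.

7. On day five, stain one portion for viability, CD4 and GATA3, using a nuclear staining buffer to reach the transcription factor. Restimulate another for four hours with PMA, ionomycin and a secretion inhibitor, so that IL-4 accumulates for staining.

8. Judge the culture by GATA3 and IL-4, since little or no ST2 is normal for this preparation. If both exceed the control, use the cells as the conventional Th2 comparison.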